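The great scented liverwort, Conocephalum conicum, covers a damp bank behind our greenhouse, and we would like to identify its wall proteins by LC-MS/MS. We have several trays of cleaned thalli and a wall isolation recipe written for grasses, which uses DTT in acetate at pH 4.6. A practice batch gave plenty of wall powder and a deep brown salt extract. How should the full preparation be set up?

Work forward from what happens in the blender. Broken cells mix phenolics with oxidizing enzymes. The dark products can bond to proteins, hindering both extraction and peptide matching. Gel filtration fails to remove the color, so protection must be present when the first cell breaks.

DTT is meant to provide it, but it reacts as a thiolate, whose fraction is 1/(1 + 10^(pKa − pH)). A pKa of 9.2 gives about 1 in 40,000 at pH 4.6. This suggests adding a reductant that works in acid, tris(2-carboxyethyl)phosphine (TCEP), and leads to the following procedure.

1. Chill 5 mM sodium acetate containing 0.4 M sucrose and polyvinylpolypyrrolidone (PVPP), starting at 1%.
2. **Immediately before the tissue goes in, add 10 mM TCEP together with 20 mM DTT and protease inhibitors.** Restore pH 4.6, as TCEP hydrochloride overpowers such dilute acetate.
3. Blend washed tips in plenty of buffer for 30 seconds at 4°C, and spin for 15 minutes at 30,000 g.
4. Repeat in acetate with 0.6 M sucrose, followed by 1 M sucrose.
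5. Rinse the walls thoroughly with acetate on 25 µm mesh, powder them in liquid nitrogen and freeze-dry them.
6. Elute twice with 0.2 M calcium chloride and twice with 2 M lithium chloride, both in acetate. Combine and desalt the eluates. Covalently anchored proteins will stay behind.

The phenolics are still present, so some tan color is normal. Measuring their total would not tell you whether to take this precaution, because Marchantia blackens with about as much as clean-extracting Brachypodium.

Support for this recipe comes from Marchantia alone, and the mechanism is unproven. Try your oldest Conocephalum with and without TCEP, looking for a paler extract and sharp, reproducible gel bands. Then use the protein recovered per gram to size the main harvest.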